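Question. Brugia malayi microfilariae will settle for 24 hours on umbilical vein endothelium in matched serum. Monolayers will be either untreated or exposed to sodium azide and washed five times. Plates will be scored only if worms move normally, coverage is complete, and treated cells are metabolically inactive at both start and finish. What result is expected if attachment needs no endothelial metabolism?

Model answer. Residual azide might paralyse the worms, but the motility requirement excludes such plates.

The comparison rests on a chemically disabled control, and such controls can conceal an effect if their preparation adds signal. In this assay that can happen with aldehyde fixation, which may raise adherence tenfold or more, possibly by remodelling the surface. Reports are mixed, so anyone using fixed cells should check them against unfixed ones.

That problem requires a fixative, however, and these cells meet none. They are intact and verified inactive throughout, which are the conditions under which the ordinary reading holds. Expect similar counts in both arms. Run the assay as planned, and call the arms equivalent if the 90% confidence interval for their ratio, across independent experiments, falls within a margin chosen beforehand.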